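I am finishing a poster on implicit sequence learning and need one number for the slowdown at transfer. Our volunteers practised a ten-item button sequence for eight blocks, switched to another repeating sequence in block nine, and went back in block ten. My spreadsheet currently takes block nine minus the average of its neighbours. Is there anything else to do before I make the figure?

That number will probably be too small. Volunteers start adjusting within two or three cycles, which can pull block nine down, while readjustment can push block ten up.

Make your figure a cycle-by-cycle curve of median correct response times. For the headline number, commit now to the median of the first two transfer cycles minus that of the closing training cycles. Show subsequent speeding and block ten's recovery as separate results. Support for this timing is limited and comes from gaze, so keep your existing score alongside, favouring it if block nine stays level.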